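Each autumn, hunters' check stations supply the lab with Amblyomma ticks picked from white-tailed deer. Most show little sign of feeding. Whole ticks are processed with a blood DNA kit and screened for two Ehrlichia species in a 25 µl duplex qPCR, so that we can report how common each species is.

Loading 5–10 µl is customary, but even flat, kit-purified ticks from hosts can silence a target completely while other reactions look normal.

1. Load 2 µl in duplicate to reduce inhibitor input.
2. Spike both targets into reactions from 40–50 negative deer-tick extracts covering all feeding stages, since only some extracts fail. Include a spike-only control.
3. Count outright failures per target, because Cq shifts miss them. Lower the volume until none fail, then retest earlier negatives.

Evidence comes from Ixodes and varies between labs, so also spike at 5 and 10 µl to check it here.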